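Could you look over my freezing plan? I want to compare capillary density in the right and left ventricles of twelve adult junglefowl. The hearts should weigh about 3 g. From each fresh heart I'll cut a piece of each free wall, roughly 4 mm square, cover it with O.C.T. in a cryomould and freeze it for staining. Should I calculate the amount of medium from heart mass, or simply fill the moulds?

Simply fill the moulds. Heart mass matters when O.C.T. is injected into the intact ventricles of a bird heart. There, a full predicted stroke volume can be expected to rupture the right wall at freezing, so half is used. Your samples are cut pieces of wall, with no chamber to fill, and ordinary embedding is right for them.

1. Take the pieces from the same level in every heart, and label each by bird and ventricle.
2. Blot away surface liquid and place each piece on a little O.C.T., oriented so that the fibres you want to examine will be cut across.
3. Add enough medium to cover the tissue completely, avoiding bubbles.
4. Freeze rapidly in chilled isopentane, then wrap the blocks and store them at −80 °C.
5. Let the blocks reach cryostat temperature, cut sections of about 10 micrometres and apply your capillary stain.

Count capillaries per unit area in fields of transversely cut fibres, and compare the right and left walls within each bird.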